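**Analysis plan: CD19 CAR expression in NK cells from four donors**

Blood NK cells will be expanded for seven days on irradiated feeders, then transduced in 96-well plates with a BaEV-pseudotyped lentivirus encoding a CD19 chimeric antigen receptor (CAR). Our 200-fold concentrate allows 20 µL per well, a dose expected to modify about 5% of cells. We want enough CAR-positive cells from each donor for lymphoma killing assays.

**Conditions.** Transduction will take place in medium thickened to 3 centipoise (cP) with methylcellulose. This gives roughly a five- to eightfold gain with BaEV and does not detectably alter viability or killing. A fivefold larger dose would exhaust our supply for only about a twofold gain. We will not add commercial enhancers, which contribute nothing further, or substitute VSV-G, whose NK maximum is not raised by thickening.

**Preparation.** Dilutions of a 3% stock of 56 kDa methylcellulose in IMDM will be timed through a capillary viscometer at 37°C. Viscosity in cP is about 0.69 × sample time / water time. The percentage giving 3 cP sets the stock volume per well, which is 200 µL × that percentage / 3. The final 200 µL will include 100,000 cells, vector and 100 U/mL IL-2. After 24 hours, we will wash with warm medium and restart expansion.

**Endpoint.** Early expression can overstate stable transduction, so we will count viable CAR-positive cells on day nine and allocate cells to killing assays from those counts.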